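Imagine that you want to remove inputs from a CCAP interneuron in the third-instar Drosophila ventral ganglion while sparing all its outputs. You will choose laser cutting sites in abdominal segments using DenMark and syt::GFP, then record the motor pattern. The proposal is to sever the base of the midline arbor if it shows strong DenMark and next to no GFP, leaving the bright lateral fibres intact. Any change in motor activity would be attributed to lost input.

**1. Would this cut remove only inputs?**

No. The abdominal midline arbors of these neurons receive synapses, but they also make output synapses with small clear vesicles. Cutting at the base removes both, so a motor change could come from either loss. The bright lateral fibres offer no reassurance. In these cells syt::GFP closely follows the peptide, and it labels peptide-rich fibres well while missing outputs on peptide-poor ones. I suspect that it is delivered chiefly to dense-core vesicles, although that is only my reading of the pattern.

**2. How should you assess a smaller branch as an alternative target?**

Cross the driver to nsyb::GFP and to syt::GFP in separate vials. Stain both sets of offspring for GFP and CCAP under identical conditions, and compare the target with a peptide-rich branch in each animal. A peptide-free stretch seen with nsyb::GFP but not syt::GFP is a candidate output. It is no more than that, since similar signal occurs along primary neurites, presumably from travelling vesicles.

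Next, use immunogold electron microscopy to look for clustered clear vesicles or a dense bar opposite a postsynaptic thickening, accepting sites without T-bars. If the CCAP antibody fails in this preparation, express CAPA peptide and use anti-PRXamide at 1:1000, making sure you can distinguish the native CAPA projections. Gold will identify too few profiles to count the outputs, but one convincing output disqualifies the target. Without access to electron microscopy, begin with an active-zone reporter and validate it in CCAP cells.

**3. What if the finest tips lack both vesicle markers?**

They might truly lack outputs, as the evidence for midline outputs does not extend to the finest DenMark-only tips. However, nsyb::GFP labels these arbors weakly and incompletely, so two blanks show only that you have detected none. Reject the basal cut as an input-only manipulation, and treat any tip cut as removing input along with possible output.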